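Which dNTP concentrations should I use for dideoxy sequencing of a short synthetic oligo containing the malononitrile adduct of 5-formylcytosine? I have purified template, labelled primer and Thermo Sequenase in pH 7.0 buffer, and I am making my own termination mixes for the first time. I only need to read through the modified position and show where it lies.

The usual instinct is to boost dATP because the adduct reads as T, but inserting A is what stalls this enzyme at neutral pH. You get truncated products in every lane. It also accepts G there and continues more readily afterwards, so favour G.

Use 37.5 µM dATP against 150 µM dGTP, with the other two dNTPs at 75 µM each. Incubate 4 pmol template, 3 pmol primer and 2 U polymerase in 10 µL for two hours at 60 °C. Your four termination tubes need 1.125 µM ddATP, 4.5 µM ddGTP, 2.25 µM ddCTP and 3 µM ddTTP, respectively.

Those lanes alone could misidentify the adduct as C. Add a tube with 112.5 µM 3,7-dideaza-ddATP, possibly a custom order, and another without terminator. Assign the adduct only where the analogue gives a strong band above that background.

The evidence covers only qualitative reads of short oligos, so inspect your terminator-free lane. If it shows heavy stalling, decrease dATP:dGTP further while preserving each ddNTP:dNTP ratio, and watch for new stops from dATP shortage.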